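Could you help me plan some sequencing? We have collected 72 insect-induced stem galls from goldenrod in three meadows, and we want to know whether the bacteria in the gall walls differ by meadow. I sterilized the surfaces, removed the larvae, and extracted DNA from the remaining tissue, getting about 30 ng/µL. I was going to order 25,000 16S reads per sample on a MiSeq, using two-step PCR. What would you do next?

Sequence a small pilot before placing that order. Your DNA is mostly goldenrod, whose organelles could supply nearly all the reads with ordinary primers.

1. Amplify a few extracts with the chloroplast-discriminating V5–V7 primers 799F/1193R. Excise the bacterial band, leaving the longer mitochondrial product, and sequence it. Calculate f as bacterial reads over total reads. Labs have mixed success, and chloroplast products can hide in that band, so only your reads will tell. If host reads are scarce, jump to step 7.

2. Otherwise, obtain your goldenrod's small-subunit rRNA sequences for whichever organelles turned up. Align them with the primers and diverse bacteria, including those you expect.

3. Design blocking oligos that fit the host perfectly and bacteria badly, melt above the primers, and end in a 3′ C3 spacer so they cannot be extended. They can overlap a primer site or sit mid-amplicon.

4. Add them to the first PCR, a 25 µL high-fidelity reaction with 0.2 µM of each primer and about 25 ng of DNA. Try 1–2 µM of each blocker, adjusting this alongside annealing temperature. Bead-clean, size-select, and then index.

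5. Sequence about three extracts both blocked and unblocked, with a blank, and recalculate f. Blocking both organelles can bring around a twentyfold gain in galls, although most reads will probably still be plant.

6. Compare those pairs at equal depth using weighted UniFrac and PERMANOVA, and look for taxa that disappear with blocking. So small a check cannot exclude modest bias.

7. Find the bacterial depth D where rarefaction curves flatten, and order enough for at least D/f quality-filtered reads each, using your lowest f. If D were 10,000 and f were 0.20, you would need 50,000.

Use one region and protocol for all three meadows, because primer choice can alter apparent composition far more than blockers do.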